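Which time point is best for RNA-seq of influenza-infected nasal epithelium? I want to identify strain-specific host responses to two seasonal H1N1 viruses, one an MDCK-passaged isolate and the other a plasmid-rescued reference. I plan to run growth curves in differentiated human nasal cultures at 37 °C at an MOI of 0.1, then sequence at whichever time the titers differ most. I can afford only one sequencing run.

Settle the dose before the time point. At 0.1 or 0.01, a passaged isolate can plateau below a rescued virus that it matches at 0.001. Such a gap probably reflects the contents of the stock. Defective interfering particles, for instance, are missed by titration and can induce interferon, which bears directly on a host-response study.

Run your pilot at 0.001, 0.01 and 0.1 TCID50 per cell, multiplying by your cell count to get each inoculum. Use three inserts for every combination of virus and dose. Compare strains at the bottom dose, and plot each virus across doses to spot flattening.

If the isolate falls short only with larger inocula, put it beside an independently prepared stock of identical sequence, in triplicate, at 0.001 and the dose you hoped to sequence. Should yours lag only at the latter, swap it out or drop to 0.001. Naming defective genomes as the cause requires assaying them.

Pick your time point from the 0.001 curves, and sequence at that dose unless the matched stocks agree at both doses without flattening.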